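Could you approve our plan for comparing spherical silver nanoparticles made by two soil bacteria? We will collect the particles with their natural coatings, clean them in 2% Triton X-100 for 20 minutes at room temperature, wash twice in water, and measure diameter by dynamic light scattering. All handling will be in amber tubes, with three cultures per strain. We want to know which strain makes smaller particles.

Light-driven changes are what most people fear with silver, and your amber tubes guard against those. My concern is that a cleaning step, presumed harmless, comes between making the particles and sizing them. A reagent known for sparing proteins need not spare whatever keeps a colloid dispersed. Losing a few important molecules may be enough to let particles stick, with the bulk of their coating still present.

If Triton does this to one strain's coating more than the other's, light scattering will report the clusters, and you will wrongly decide that this strain makes bigger particles.

For silver that is only a suspicion. It comes from bacterial selenium nanospheres, which 2% Triton can aggregate more than boiling 10% SDS, although it removes less of their lipid-rich cap. Even there, different laboratories get different results. Simply switching to SDS would settle nothing, since selenium particles may keep their diameter or grow as the cap comes off, and the reason for the disagreement is unknown.

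Before the main comparison, reserve half of each batch and give it the same spins and washes without detergent. Measure diameter, polydispersity and zeta potential on both halves in triplicate, and examine several electron microscope fields, because scattering diameters become unreliable in very broad distributions. Assay coating lipid, protein and carbohydrate as a separate question. If Triton adds clusters, compare the strains using the water-washed halves.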